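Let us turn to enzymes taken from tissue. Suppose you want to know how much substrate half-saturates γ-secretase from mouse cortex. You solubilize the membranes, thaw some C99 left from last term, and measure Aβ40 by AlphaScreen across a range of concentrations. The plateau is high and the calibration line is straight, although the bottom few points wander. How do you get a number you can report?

Most people would add replicates, but averaging cannot remove bias. Frozen C99, particularly beyond a week at −80°C, can distort low points while sparing the plateau. The evidence comes from one laboratory, and the suspected cause is aggregated product linking the beads. Synthetic calibrators miss this. So purify C99 again and start your reactions the moment it is neutralized and quantified. Then serially dilute actual low-substrate reactions, matching C99 in the calibrators. Each twofold dilution should halve the calculated Aβ. Fit your curve only when that holds within replicate error.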